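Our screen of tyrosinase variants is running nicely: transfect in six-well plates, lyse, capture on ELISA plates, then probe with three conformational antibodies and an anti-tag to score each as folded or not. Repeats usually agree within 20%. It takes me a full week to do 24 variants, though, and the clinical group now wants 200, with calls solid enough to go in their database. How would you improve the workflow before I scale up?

I'd move to 96-well transfections, using about 100 ng of sequence-verified DNA per well, and split each lysate across 384-well ELISAs. Confirm agreement on your existing 24 first, then run three independent transfections per variant.

Capture through a tag or linear epitope, since lectins or conformational antibodies can select the folded fraction and hide defects. Normalize to tag signal within the linear range, with wild type, mock and an ER-retained control such as T373K on every plate.

Lysate ELISAs may miss defects visible in membrane-associated protein, so also test those 24, passes included, by flow on fixed, permeabilized cells. If calls differ reproducibly, require both formats before scoring any variant as folded.

Add an L-DOPA oxidase assay at 475 nm, because folded variants can still be inactive. Keep cultures at 37°C, as some are temperature sensitive.

For the database, set thresholds using at least 11 known benign and pathogenic variants, following ClinGen's functional evidence guidance. Allow an indeterminate category, including format disagreements, and follow those up with Endo H blots.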